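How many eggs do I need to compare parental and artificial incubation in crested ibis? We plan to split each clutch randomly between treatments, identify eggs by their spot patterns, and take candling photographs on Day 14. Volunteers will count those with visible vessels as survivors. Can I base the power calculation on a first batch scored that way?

**Best answer:** Differences between parents are the usual objection, but splitting clutches takes care of that.

Look instead at your endpoint, which demands that a faint signal get through an obstacle. Whatever fails to get through becomes a negative, and replication can't average away an error that runs in one direction.

Those spots, together with image quality, probably conceal vessels, which are only beginning to show at that age anyway. Your baseline survival would be too low, and you would size the experiment around deaths that never happened.

Have volunteers score the air-cell edge in a blunt-end photograph. Sharp suggests alive, blurred suggests dead or infertile, and a poor picture is unreadable. Tell them that absent vessels don't mean death. This is the best-supported cue, though the evidence is narrow, so supply Day 14 reference pictures and test each volunteer blind on other eggs of known status. Then calculate your sample size from the air-cell scores, allowing for how often living and dead embryos are each miscalled.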